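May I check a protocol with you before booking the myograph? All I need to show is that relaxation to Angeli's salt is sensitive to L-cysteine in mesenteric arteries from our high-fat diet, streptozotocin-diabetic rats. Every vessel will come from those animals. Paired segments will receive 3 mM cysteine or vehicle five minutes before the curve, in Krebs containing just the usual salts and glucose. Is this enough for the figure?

Cysteine inhibits relaxation to Angeli's salt in mesenteric arteries from these diabetic rats even when the Krebs contains no metal chelator, so your protocol is adequate.

The trouble comes with healthy rat mesenteric arteries, where the same treatment fails in chelator-free buffer and EDTA restores it. If you were comparing health with disease, I would have you put EDTA in every bath. Your vessels are all diabetic, and your claim concerns only them.

Preconstrict the paired segments to similar tone and take each through the full range of Angeli's salt concentrations. Fit the curves, then compare pEC50 and maximal relaxation within each pair, counting each rat once. Expect cysteine to push the curve to the right with little change at the top. That is inhibition in its own right, and you could overlook it by testing only the highest concentration.

Go ahead with the Krebs you have, plot both curves, and describe a clear shift as cysteine-sensitive relaxation in diabetic arteries.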